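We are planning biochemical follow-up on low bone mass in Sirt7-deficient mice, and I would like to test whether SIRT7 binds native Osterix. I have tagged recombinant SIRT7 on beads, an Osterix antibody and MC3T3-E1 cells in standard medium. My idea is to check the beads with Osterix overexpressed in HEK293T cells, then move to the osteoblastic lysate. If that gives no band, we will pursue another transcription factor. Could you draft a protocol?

Your plan needs one addition, which is to expose the MC3T3-E1 cultures to nicotinamide, a broad sirtuin inhibitor, before you collect them. SIRT7 beads pull down little native Osterix from these cells in standard medium, yet they do pull it down after that exposure. Osterix overexpressed in HEK293T cells binds strongly without it. Your proposed order could therefore give you a convincing pilot, a nearly empty endogenous lane and a false reason to abandon Osterix.

1. Add nicotinamide to the growing cells. Begin at 10 mM for 24 hours. That regimen comes from raising Osterix acylation in primary osteoblasts, so adjust it as your pull-down requires. Keep a vehicle dish if you want to see the difference.

2. Lyse the cells, measure protein and set aside input from each lysate. Do not postpone the inhibitor until this stage, when it can no longer recover lost modifications.

3. Combine 500 µg of lysate with 30 µg of immobilized SIRT7. Set up a matching tube with tag-only resin.

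4. Incubate overnight at 4°C, adding no NAD⁺.

5. Wash five times, elute, and blot for Osterix beside the inputs.

6. Subtract the tag-only signal and express what remains relative to the input from the same lysate. A healthy input band alone does not make an empty pull-down trustworthy, because it reports the presence of Osterix without reporting its acylation.

The treatment probably works by stopping cellular sirtuins from stripping acyl groups that help the bait bind, although it might instead increase the soluble Osterix available. The protocol is the same in both cases.

Grow separate cells for any functional work on the bone phenotype, since a day of nicotinamide sharply reduces Osterix activity in reporter assays. For the binding question, let the pretreated MC3T3-E1 sample guide your next move.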